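One extra galactose on a zebrafish egg sugar chain can defeat an enzyme used to detect terminal galactose. The enzyme normally clips that sugar off, shifting a chromatographic peak. When galactose sits on another galactose, the peak stays put, and the analyst records none.

Plankton counts can fail similarly. The symbiont Richelia is recognised on filters by its orange glow, but in some diatom blooms it glows red, for unknown reasons, like its host's chloroplasts. Occupied cells look empty until gently crushed on glass. In both cases, a test that works on the familiar form overlooks a variant.

**Worked case**

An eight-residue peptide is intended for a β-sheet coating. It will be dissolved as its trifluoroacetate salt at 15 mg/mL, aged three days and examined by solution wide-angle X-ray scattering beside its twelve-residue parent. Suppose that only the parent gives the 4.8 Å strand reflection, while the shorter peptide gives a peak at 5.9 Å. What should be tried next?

The negative rests on a signature validated in a relative, and relatives can share a structure without sharing its signature. The parent, like an ordinary sugar chain or an orange symbiont, shows only that the familiar form is detectable. Redesigning the shorter peptide now could mean abandoning a good one.

Peptide β-sheet fibrils can give no 4.8 Å reflection. The proposed explanation is oblique packing, which preserves the strand separation but alters the lattice. The 5.9 Å peak may arise from stacking of sheets, and falling below 8–12 Å does not exclude this.

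Exchange out the trifluoroacetate, then measure scattering and amide I infrared spectra on one D₂O preparation at the same age. Look for a strong, narrow band near 1620 cm⁻¹, and for fibrils by cryo-electron microscopy. If both appear, report differently packed β-sheets. If the band is absent, consider other conformations.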